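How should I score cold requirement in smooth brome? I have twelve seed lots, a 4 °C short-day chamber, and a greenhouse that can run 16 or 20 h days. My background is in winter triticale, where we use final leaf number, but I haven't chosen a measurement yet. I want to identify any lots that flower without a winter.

Best answer. You are looking for the absence of a response, with a familiar shortcut from another crop on offer. Any shortcut that misses responses will fill your list with false successes.

Leaf number does this in timothy, where it often stays unchanged even though heading depends on cold, possibly because non-flowering shoots stop growing. Brome may or may not behave likewise, but if it does, you would select lots that never flower unchilled.

Use heading, and trust leaf counts only once they prove to agree with it. Bring chilled and unchilled plants into warmth together, then record heading dates and proportions for about 100 days. Separate generative tillers from vegetative and elongating ones, dissecting doubtful tips. Start at 16 h, treat 20 h as an extra treatment, and report each separately, because northern timothy can require cold under the first and flower without it under the second.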